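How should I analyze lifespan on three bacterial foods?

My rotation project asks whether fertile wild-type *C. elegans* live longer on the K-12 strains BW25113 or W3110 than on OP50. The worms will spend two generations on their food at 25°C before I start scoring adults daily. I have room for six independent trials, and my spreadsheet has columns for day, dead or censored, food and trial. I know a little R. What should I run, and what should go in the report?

Commit now to a generalized Wilcoxon test as your primary analysis. Under your conditions, *E. coli* diets mostly change mortality before about day 10 of adulthood, after which the curves converge or cross. The customary logrank test works best with a constant ratio of death rates, and here it can overlook a gain of roughly 15% in mean lifespan.

1. Include all three foods in every trial.

2. Compare each K-12 food with OP50 using the survival package:

   `survdiff(Surv(day, dead) ~ food + strata(trial), data = pair, rho = 1)`

   The statistic is Z = Σw(O−E)/√(Σw²V), where O−E is one group's observed minus expected deaths at each death time and V is its variance. Setting `rho = 1` makes w the pooled survival estimate, so early deaths count most. Logrank uses w = 1.

3. Correct for the two comparisons, for example with `p.adjust(p, "holm")`.

4. Repeat with `rho = 0` and report those logrank results too. Never just pick the smaller p-value. Logrank remains better for proportional or late effects.

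5. State each difference in Kaplan-Meier mean lifespan with its confidence interval, and the age at 75% mortality. That interval tells you how large the effect might be. A logrank p-value or single hazard ratio cannot.

6. Calculate daily mortality as −ln(1 − deaths/number at risk), average over your trials and plot it against age on a log scale. Parallel lines indicate proportional hazards. An early gap that closes supports an early effect, and it should recur across trials.

7. Call a confirmed early benefit "reduced early mortality," since it does not show slower aging.

Anyone adding Wilcoxon after a nonsignificant logrank result should mark it post hoc and confirm it in a new trial. The evidence for this timing comes from one laboratory, so pilot it first if you change temperature, sterilize the worms or start the diets in adulthood.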